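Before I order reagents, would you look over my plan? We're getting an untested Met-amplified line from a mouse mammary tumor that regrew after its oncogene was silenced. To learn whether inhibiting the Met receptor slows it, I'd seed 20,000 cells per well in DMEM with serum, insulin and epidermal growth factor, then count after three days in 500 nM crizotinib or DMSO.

Add hepatocyte growth factor (HGF), which activates Met, to your order. One amplified mouse line with that same history won't proliferate in your medium without it, and crizotinib suppresses its HGF-fed growth. Similar cells would leave your drug almost nothing to inhibit. This isn't consistent between labs, so test yours: wash them, confirm the starting count, and run both treatments with and without 250 ng/mL HGF. Calculate doublings as log2(final/starting count). If the DMSO wells need HGF to grow, supply it routinely and assess crizotinib against the supplemented control.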